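Two bands on a gel are enough to get a Listeria isolate called serotype 1/2b. According to my reading, some strains of other serotypes give those same bands, having lost or gained marker genes while keeping their surface antigens. Repeating the PCR just repeats the overcount. So a measurement can be flawless while the key used to interpret it lumps different things together.

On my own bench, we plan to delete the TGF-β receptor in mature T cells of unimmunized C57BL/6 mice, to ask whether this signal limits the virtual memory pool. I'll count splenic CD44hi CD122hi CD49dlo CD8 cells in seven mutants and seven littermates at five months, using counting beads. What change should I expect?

My three markers amount to a band key, and Ly49+ regulatory CD8 cells are the other strains that satisfy it. They needn't have gained or lost anything, since this is their ordinary phenotype.

The Listeria story can't tell me which way the comparison will go. For that I need the particular fact that TGF-β supports the regulatory cells while restraining virtual memory cells. Removing the receptor should shrink one population as it expands the other. The total might rise modestly, stay level or even fall, and I could wrongly decide that TGF-β imposes little restraint. More mice would only make the misleading total more precise.

Other groups' findings are mixed, so I need to see whether this applies to our animals. I'll put anti-Ly49 clone 14B11 in a separate channel and divide the gate in every mutant and control, without borrowing a correction from one genotype for the other. I'll record both fractions per spleen, expecting more Ly49− virtual memory cells and fewer Ly49+ cells.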